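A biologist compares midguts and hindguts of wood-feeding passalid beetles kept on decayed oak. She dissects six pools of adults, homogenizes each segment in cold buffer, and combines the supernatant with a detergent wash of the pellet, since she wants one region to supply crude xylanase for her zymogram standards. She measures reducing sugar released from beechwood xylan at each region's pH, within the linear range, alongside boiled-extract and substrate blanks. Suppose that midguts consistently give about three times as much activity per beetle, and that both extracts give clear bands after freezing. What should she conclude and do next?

A consistent threefold difference across six pools supports the midgut as the richer source of recoverable xylanase activity per beetle. That is the relevant measure for someone who wants the most standard from each dissection. The midgut might owe its advantage simply to size, but normalizing to protein or tissue mass would answer a different question.

The most plausible way to underestimate the hindgut would be to discard enzyme bound to microbes and wood particles. Including the detergent wash of the pellet largely addresses this, and anything still insoluble would be of little use in a standard anyway. Sugars from digested oak could inflate the readings, but the boiled-extract blanks account for those already present, while substrate blanks cover the xylan's own reducing ends. Working within the linear range at each region's pH makes saturation or an unsuitable buffer an unlikely explanation.

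Reducing sugar alone would not guarantee a useful zymogram standard, since enzymes that trim chain ends can release sugar without clearing much xylan in a gel. Gut proteases or freezing could also destroy the activity before use. Clear bands from frozen extracts answer both concerns directly, because the material has already performed in its intended application. The bands need not be exactly three times as strong for the choice to hold.

The result does not establish where most xylan is digested in the living beetle, or whether the insect or its microbes make the enzymes. Neither uncertainty affects their use as a crude reference.

She can conclude with reasonable confidence that midguts yield more extractable activity under these conditions, and go ahead with preparing and freezing midgut extract by the same method for her standards.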